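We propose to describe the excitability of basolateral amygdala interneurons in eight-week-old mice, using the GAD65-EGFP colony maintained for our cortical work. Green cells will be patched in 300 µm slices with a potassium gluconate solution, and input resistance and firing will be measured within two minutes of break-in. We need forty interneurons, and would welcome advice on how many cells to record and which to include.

Washout of the cytoplasm is the usual objection, but measuring within two minutes largely answers it. My concern is that a label trusted in one tissue is being carried into another, where different cell types may share it and be averaged in. In mouse marrow cultured with FLT3L, for instance, standard dendritic cell markers also select precursors, whose avid antigen uptake is then credited to dendritic cells.

Here the label is EGFP, and any excitatory cells carrying it would inflate your interneuron count and drag the means toward principal neuron values. In this nucleus, about a third of the line's green cells do appear to be principal neurons, although the evidence is limited and the reason unknown.

First stain sections from several mice for CaMKII alongside interneuron markers, and find the fraction p of green cells that are CaMKII-positive. Record at least 40/(1 − p) cells, budgeting sixty for now. Fill each one. Count it as an interneuron if it has sparsely spiny dendrites and VGAT-positive boutons, and as a principal neuron if it is densely spiny and CaMKII-positive. Size and firing cannot decide, since CCK basket cells are also large, with fairly broad spikes. Please report principal and unresolved cells separately.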